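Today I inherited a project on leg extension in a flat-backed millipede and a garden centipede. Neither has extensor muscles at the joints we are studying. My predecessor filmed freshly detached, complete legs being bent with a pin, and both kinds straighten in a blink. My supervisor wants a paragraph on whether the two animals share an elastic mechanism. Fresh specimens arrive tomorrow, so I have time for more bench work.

Matching speeds tell me only that neither leg needs the trunk. A constricted coxa could keep hemolymph inside, letting the pin's bend generate the pressure that undoes it. For now I will write "passive extension independent of trunk pressure, likely from local pressure."

Tomorrow I will kill the animals with ethyl acetate vapor to keep their muscles slack, work in buffered saline, and examine the coxal openings. For each species I will film matched bends on attached legs, with and without extra trunk pressure, and then on detached legs, logging the order to catch leakage.

The decisive comparisons come after removing the coxa, and after trimming to one joint between two open half-segments. A sharp slowdown followed by no extension would suggest mainly local hydraulics. Continued speed would favor elasticity, and I would then sever the ventral membrane, preserving the dorsal hinge, to see whether it is the spring.

The precedent is slim, and my cuts could themselves weaken recoil. Apportioning force would take torque-angle curves at controlled pressures, since timings cannot do that.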